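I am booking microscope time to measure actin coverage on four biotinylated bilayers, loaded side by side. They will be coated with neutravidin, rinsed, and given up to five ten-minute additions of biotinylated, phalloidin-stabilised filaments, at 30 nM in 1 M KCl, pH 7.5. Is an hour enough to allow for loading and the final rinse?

Tangled clumps are the common worry, but 30 nM is suitably dilute.

Your recipe does hold one solute at great excess, and such ingredients can interfere, as when strong phosphate buffer intensifies the inhibition of bacteria by organic acids. For salt to stall loading, though, filaments must depend on an attraction that it can screen. That is probably why positively charged avidin fills quickly at 50 mM KCl yet stays almost empty at 1 M.

Neutravidin lacks that strong positive charge, so there is no such help to lose. It loads in about ten minutes at either concentration, slightly faster at yours. Keep your buffer and allow the hour. Stop adding when density plateaus, then rinse with five to ten chamber volumes of the same buffer.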